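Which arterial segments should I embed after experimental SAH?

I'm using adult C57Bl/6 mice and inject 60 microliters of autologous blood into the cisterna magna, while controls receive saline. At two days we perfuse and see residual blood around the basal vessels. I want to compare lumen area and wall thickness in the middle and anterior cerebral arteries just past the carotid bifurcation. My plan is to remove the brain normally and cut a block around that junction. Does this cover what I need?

Yes, your block covers the vessels you want to measure.

A junction-only block becomes a problem when hemorrhage is induced with an endovascular filament and the aim is to recover the tear. In C57Bl/6 mice, the filament usually appears to exit the proximal intracranial carotid, probably at its sharp bend, so collection must begin at the carotid canal. You deliver blood by cisternal injection. No filament travels through the carotid, and there is no filament tear to find.

Go ahead with your usual harvest. Keep perfusion pressure, fixative and timing the same in both groups, since these affect vessel dimensions. Remove the brain gently and leave the arteries attached to the block. Choose a fixed distance from the bifurcation for each branch and section perpendicular to that vessel, because oblique cuts distort both lumen area and wall thickness. Measure several sections per artery with the group labels hidden, then average them within each mouse. Use the animal as the unit when comparing blood with saline.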